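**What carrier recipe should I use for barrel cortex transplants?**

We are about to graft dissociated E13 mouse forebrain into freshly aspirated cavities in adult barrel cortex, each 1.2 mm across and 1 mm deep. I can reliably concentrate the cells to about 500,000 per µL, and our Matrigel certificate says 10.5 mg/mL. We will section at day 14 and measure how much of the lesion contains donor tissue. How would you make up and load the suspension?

Most people would reach for 50% Matrigel, since firm gels are supposed to need at least 3-4 mg/mL. For your preparation, start at 20%, meaning one volume of Matrigel plus four of medium. Your lot gives 2.1 mg/mL, which should still gel and retain such a thick suspension in a small cavity. Raising it to 1:3 or 1:2 tends to make size less reproducible and leave clefts between graft and cortex.

1. Take up the pellet in the chilled 1:4 mix.
2. Irrigate the cavity until it stops bleeding, usually 5-20 minutes.
3. Load π × 0.6² × 1, or 1.13 µL, and top up by about 0.5 µL as fluid soaks away.
4. Give it 10-30 minutes to gel, then fit the coverslip.

This rests on little evidence, and other groups' results vary, so run a few mice each at 1:3, 1:4 and 1:5. In your day 14 sections, compare area, its spread, clefts and cell distribution. Also measure vessels against the contralateral cortex. Expect 1:5 grafts to be smaller, though they may be better supplied.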